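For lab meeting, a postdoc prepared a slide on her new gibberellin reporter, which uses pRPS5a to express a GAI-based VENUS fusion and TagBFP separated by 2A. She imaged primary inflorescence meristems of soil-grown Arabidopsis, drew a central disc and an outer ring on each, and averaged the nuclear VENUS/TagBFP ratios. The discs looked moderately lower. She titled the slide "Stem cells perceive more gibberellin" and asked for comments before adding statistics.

Most people would reach for a paired test of disc against ring, trusting 2A to make the reference reliable. Yet a line with no degron could pass that test too. Equal production does not ensure equal fluorescence ratios, and pRPS5a-driven VENUS-2A-TagBFP dips at the meristem center by itself. The slide needs to show that her dip exceeds that one.

She should grow the same construct without the GAI portion, keeping both proteins nuclear, and verify that it is expressed in the meristem. After imaging both lines identically, she should apply the same disc and ring within one cell layer and show the maps side by side.

Each plant then supplies one disc/ring value. The statistic is the sensor mean divided by the control mean, with a confidence interval from resampling plants in both lines. Assuming they share the same proportional bias, a value convincingly below one supports her title.

She may yet be right, and a FRET sensor could provide independent evidence about gibberellin concentration. For now, the title should read "The reporter ratio is lower at the center."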